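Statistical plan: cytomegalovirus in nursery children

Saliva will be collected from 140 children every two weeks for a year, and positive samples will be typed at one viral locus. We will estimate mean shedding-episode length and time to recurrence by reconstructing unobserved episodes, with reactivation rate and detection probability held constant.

This kind of model underestimates duration and time to relapse in simulated single-locus Plasmodium vivax cohorts. Whether that carries over to cytomegalovirus is unsettled, but it would make shedding look too brief and recurrences too frequent. We will therefore simulate a few cohorts with our schedule, detectability and fitted duration shape, at the estimated mean and about threefold higher, and refit under identical priors. If both times are recovered in both scenarios, we will report normally. Large errors either way will be reported as poor identification. If refits run short, we will present probable lower bounds.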